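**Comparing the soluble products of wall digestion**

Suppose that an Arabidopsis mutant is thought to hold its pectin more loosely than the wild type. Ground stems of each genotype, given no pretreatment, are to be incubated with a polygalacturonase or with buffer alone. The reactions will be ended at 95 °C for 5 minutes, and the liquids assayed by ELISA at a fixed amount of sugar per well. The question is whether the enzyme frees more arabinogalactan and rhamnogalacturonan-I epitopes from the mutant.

The antibody profile of a biomass liquid can depend on how the incubation was ended. When un-pretreated switchgrass or corn stover is incubated in plain buffer, five minutes at 95 °C is enough to weaken the soluble arabinogalactan and rhamnogalacturonan-I signals considerably. It is plausible that Arabidopsis stems, and reactions containing enzyme, share this sensitivity. If they do, uniform heating would leave the genotypes being compared against altered baselines, with no sample to expose the change. The stopping procedure should therefore be chosen in a pilot.

First, prepare duplicate incubations of each genotype, with and without enzyme, in the buffer intended for the main experiment. Heat one of each pair at 95 °C for 5 minutes and stand its partner on ice for 5 minutes. Clarify both in a refrigerated centrifuge and freeze the liquids until needed.

Next, measure their sugar content, coat equal amounts, and probe with one arabinogalactan antibody and one rhamnogalacturonan-I antibody. Compare each heated liquid with its own chilled partner.

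Where heating depresses a digest's signal, the chilled procedure becomes the candidate replacement. It needs a test of its own, because cooling does not destroy polygalacturonase, and digestion might restart while the samples dry in the wells. Divide a clarified no-enzyme control in two, add the working dose of enzyme to one portion immediately before coating, and assay both. A difference in either signal means that the surviving enzyme interferes and that chilling alone is inadequate.

For the main comparison, leave any extracts meant to show the native buffer-soluble epitopes unheated, and always give a digest and its matched control the same handling. Retain the heat stop if heated and chilled samples agree in both genotypes. If heat lowers the signals and the added enzyme leaves them unchanged, compare mutant and wild type using ice, cold clarification and freezing throughout.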